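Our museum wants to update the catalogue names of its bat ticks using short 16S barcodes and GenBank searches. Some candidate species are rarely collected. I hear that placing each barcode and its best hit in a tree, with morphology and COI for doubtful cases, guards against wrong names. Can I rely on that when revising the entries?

Yes, provided every plausible species, synonyms included, has 16S references. Unchecked hits can mislead at any cutoff: Ixodes acuminatus scores 100% against the "I. ricinus" mitogenome JN248424.2, though bat tick records may fare better.

Using only the amplified region, build a bootstrapped maximum-likelihood tree with several independently determined records per species. Rename when barcode and hit both join the named species and no candidate is missing. Otherwise, morphology plus COI is a reasonable route, if not always a decisive one. Preserve those vouchers and catalogue them as provisional until both agree.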